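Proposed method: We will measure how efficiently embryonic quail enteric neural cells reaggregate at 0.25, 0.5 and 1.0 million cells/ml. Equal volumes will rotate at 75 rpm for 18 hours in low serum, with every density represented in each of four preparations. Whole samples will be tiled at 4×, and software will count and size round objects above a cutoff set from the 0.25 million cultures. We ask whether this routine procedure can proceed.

Review: Variation between preparations is the obvious objection, but each supplies all three densities, so it will not confound the comparison.

My concern is that a detection limit chosen at one input will be applied at all the others. This presumes that assemblies keep their size as supply rises. Yet a process that caps growth sets no minimum. When many clusters form together and seldom merge, they may consume the available material well short of the cap.

Although that account remains a hypothesis, these aggregates are similar in diameter from about 0.17 to 0.5 million cells/ml and smaller in denser cultures. The two lower conditions should therefore agree, lending the cutoff false credibility, while many aggregates at 1.0 million could slip beneath it. The software would understate their number and overstate their mean diameter. The authors might then report constant size and declining efficiency when neither is true.

The imaging should be redesigned on the expectation that the densest cultures give smaller aggregates, and more than four times as many as the sparsest. The evidence comes from a single laboratory, so pilot both extremes to establish the magnitude. Choose magnification for the small aggregates at 1.0 million, starting with 20× phase contrast, and retain whole-sample tiling. Size at least 50 aggregates per condition. Fix the inclusion rules before the main run, and keep a separate tally of small or loose clusters so that exclusions cannot conceal a fall in diameter.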